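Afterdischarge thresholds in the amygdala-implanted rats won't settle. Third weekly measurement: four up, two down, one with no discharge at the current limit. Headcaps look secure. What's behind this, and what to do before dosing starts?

My best bet is that the measurement is moving the threshold. Each afterdischarge kindles the rat, usually lowering threshold, while recent seizures and possibly long runs of subthreshold trains raise it. Three sessions is also early to expect stability. With most rising, though, electrode trouble or tissue reaction is a close second, and a secure headcap excludes neither.

Check the hardware first, especially in the nonresponder. Measure delivered current across a series resistor with the rat connected, and compare impedance and baseline EEG with earlier sessions. High impedance suggests a broken lead or encapsulation, and the stimulator may be hitting its voltage limit. Very low impedance suggests a short.

If that passes, shorten the search. Keep the train fixed (typically 1 s, 50 to 60 Hz, 1 ms pulses), start two or three steps below the last threshold, and rise by 20% at fixed intervals, stopping at the first discharge lasting at least three seconds. Test at the same hour, and track estrous stage in females.

For a kindled study, reach about ten stage 5 seizures first. Dose once three successive thresholds, at least three days apart, agree within one step, and interleave vehicle sessions. If they still drift, use parallel groups with matched stimulation histories. Exclude a persistent nonresponder before randomization and check its placement histologically.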